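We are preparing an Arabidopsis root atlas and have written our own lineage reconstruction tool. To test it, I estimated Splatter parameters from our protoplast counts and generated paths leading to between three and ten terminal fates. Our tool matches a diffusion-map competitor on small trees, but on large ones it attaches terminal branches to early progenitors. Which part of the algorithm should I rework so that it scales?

Hold off on rewriting, because those terminal cells may really sit beside the progenitors in your simulated matrix. Nothing in Splatter's paths mode stops a late branch from bending back, and fitting parameters to root counts does not change that. Extra fates bring more such encounters, which can derail one algorithm while barely affecting another.

For every cell, find its nearest neighbours in normalized expression. Divide the number of links between branches that never meet in the true tree by the total number of links. Repeat in each tool's embedding. Treat this as an unvalidated screen, and look at whether the flagged links coincide with your wrong attachments. If they appear only in your embedding, try retaining more dimensions. If they appear everywhere, suspect the simulation.

Next, plot that ratio against fate number and redo the comparison where it stays low, listing the remaining results separately. Finally, generate PROSSTT trees with a fixed number of cells per branch and screen them likewise. Rework the algorithm if it still falls behind on large, cleanly separated trees.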